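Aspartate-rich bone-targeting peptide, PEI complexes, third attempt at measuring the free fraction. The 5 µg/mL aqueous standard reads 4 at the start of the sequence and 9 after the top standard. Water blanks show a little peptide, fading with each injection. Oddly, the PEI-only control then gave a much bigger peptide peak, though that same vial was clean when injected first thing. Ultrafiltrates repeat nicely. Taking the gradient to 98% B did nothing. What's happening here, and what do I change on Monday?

It looks as though the peptide sticks in the flow path when injected without PEI, and PEI strips it off, possibly by ion pairing. Aspartate-rich peptides bind metal oxides much as they bind bone, and acetonitrile won't release them. Your control vial was clean earlier, so its peptide came from the instrument. Ultrafiltrates may repeat well because some PEI passes the membrane, but standards that read low would overstate the free fraction.

On Monday, I'd do the following:

- Flush with water, then 20 to 50 mM phosphate or citrate near pH 7, then water again, keeping 5% acetonitrile throughout. Inject the PEI control until it's clean.

- Add the same PEI spike to every standard and ultrafiltrate, after filtration so binding can't shift. Treat 75 µg/mL as a first guess, and check that vials stay clear, PEI doesn't coelute and more PEI doesn't raise the area. If vials cloud, acidify before spiking.

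- Switch to a mostly aqueous needle wash, such as 20 mM ammonium bicarbonate, and use polypropylene vials.

- Before any samples, run the low standard three times, the top standard, the PEI control and the low standard again. Aim for low standards within 10% and a control below 20% of their area. Water blanks will understate the carryover.

If that fails, prepare standards in PEI-only ultrafiltrate, and bring both standards and samples to about 10 mM citrate to compete for the metal. Next, swap in a PEEK loop and inspect the rotor seal, then move to a metal-free column, since frits provide much of the metal surface.

Also put peptide alone through the ultrafilter, adding the PEI afterwards, because anything lost on the membrane would be counted as bound.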